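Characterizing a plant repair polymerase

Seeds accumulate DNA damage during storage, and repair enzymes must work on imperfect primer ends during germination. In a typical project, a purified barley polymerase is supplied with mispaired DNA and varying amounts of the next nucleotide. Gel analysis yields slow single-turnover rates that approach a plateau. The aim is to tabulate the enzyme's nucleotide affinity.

Affinity requires its own measurement, because the half-maximal concentration for extension can overshoot the net Kd by up to about an order of magnitude, even with rapid release. Stimulation by a second nucleotide is a possible cause, although evidence comes from a single system. Titrate an active, fluorescently labelled enzyme on excess dideoxy-terminated DNA, correct for dilution and inner-filter absorption, and fit the binding curve. Check the normal primer by stopped-flow, then fit binding and product data together. If only gel data are available, tabulate the midpoint as Km.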